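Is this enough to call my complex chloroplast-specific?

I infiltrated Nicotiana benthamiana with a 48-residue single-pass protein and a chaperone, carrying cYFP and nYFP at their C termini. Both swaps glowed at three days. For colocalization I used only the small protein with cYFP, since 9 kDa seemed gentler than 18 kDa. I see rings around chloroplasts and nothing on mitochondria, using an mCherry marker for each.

Your rings form where two modified proteins end up, and the modifications can help decide that. Even cYFP could mask a mitochondrial targeting signal while permitting chloroplast delivery. That both swaps glowed does not mean they glowed in the same places.

So, not yet. Run each swap with each mCherry marker in the same session and compare the compartments labeled. Next, try N-terminal fusions of the 48-residue protein. Vary expression too, beginning around OD600 0.1 per strain, because excess protein can add locations. If the versions differ, show them all.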